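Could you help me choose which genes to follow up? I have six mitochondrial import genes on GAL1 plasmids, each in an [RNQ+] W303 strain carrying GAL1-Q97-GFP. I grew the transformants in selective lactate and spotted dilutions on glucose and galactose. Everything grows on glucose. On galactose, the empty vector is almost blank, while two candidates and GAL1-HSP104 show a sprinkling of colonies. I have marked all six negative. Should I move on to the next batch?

Retest these first, with an overnight galactose preculture. Your candidates switch on together with Q97, which aggregates within hours, so even Hsp104 may give only scattered colonies. Preinduction can turn these into even growth, probably because Rnq1 seeds are gradually lost and protected cells multiply.

1. Count the colonies you have. Recurrence with a candidate but not with vector supports suppression.
2. Make fresh, independent transformants from one [RNQ+] stock and grow them identically in selective lactate at 30°C.
3. Move part of each into selective 2% galactose overnight, leaving the rest in lactate.
4. Match densities and spot tenfold dilutions of both on selective galactose and glucose.
5. Choose genes whose preinduced spots are reproducibly uniform and exceed preinduced vector. Glucose spots may differ because Q97 kills during preculture.

The evidence for this timing is limited, so adjust it until Hsp104 grows evenly while vector stays inhibited, avoiding long passaging. Preculture can also enrich escapers, so retransform hits, verify Q97 expression and compare soluble with pelleted Rnq1.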